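A hasty observer would call every bright cell in a LysM-EGFP reporter mouse a neutrophil. In healthy animals these immune cells do outshine their relatives, the monocytes. In a spleen with established Listeria infection, however, the two glow much alike, and the old threshold confuses them.

Similarly, fluorescent sugars from a streptococcal capsule are meant to pick out B cells whose antibodies recognise them. Other B cells also bind them, probably through unrelated sugar receptors, and swell the count despite routine controls. In both cases, a signal is less exclusive than its users assume.

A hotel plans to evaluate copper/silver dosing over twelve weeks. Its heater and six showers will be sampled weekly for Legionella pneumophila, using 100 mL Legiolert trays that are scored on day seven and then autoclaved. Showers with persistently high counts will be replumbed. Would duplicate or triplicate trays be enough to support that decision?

Every replicate relies on the same identifying signal, and any other population that gives it will be counted every time. A brown or turbid well corresponds to the glowing cell, and other plumbing bacteria to the monocytes or bystander B cells. If such bacteria colonise one shower, triplicates may agree perfectly on a resistant hot spot that does not exist.

No number of replicates resolves this. Legiolert false positives can repeatedly saturate one outlet's trays even when the heater's positives are genuine. Budget first for species-specific PCR on randomly selected large and small positive wells from every tray, sampled under BSL-2 containment before autoclaving. Where any fail, test the remainder and recalculate from confirmed wells, or declare the tray unquantifiable. Base the replumbing decision on confirmed counts alone.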